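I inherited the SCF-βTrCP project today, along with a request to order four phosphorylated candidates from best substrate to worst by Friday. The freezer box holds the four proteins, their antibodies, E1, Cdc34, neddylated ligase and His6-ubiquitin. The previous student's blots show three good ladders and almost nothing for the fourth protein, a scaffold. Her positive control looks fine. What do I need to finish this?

I need untagged ubiquitin. His6 on ubiquitin can hold back one substrate while sparing its neighbours, so her control cannot vouch for the scaffold. I will test the scaffold and a strong candidate with both ubiquitins at equal concentration, changing nothing else. If only the scaffold picks up, the old comparison was skewed. Evidence for this effect is slim, so I won't assume the outcome. Either way, I will rank all four with untagged ubiquitin, using the initial ligase-dependent rate of fractional loss of each unmodified band.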